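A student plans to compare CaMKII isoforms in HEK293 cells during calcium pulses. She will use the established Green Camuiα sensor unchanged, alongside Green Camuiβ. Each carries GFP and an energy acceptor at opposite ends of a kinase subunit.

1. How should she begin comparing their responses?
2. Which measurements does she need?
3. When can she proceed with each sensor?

1. Most people would overlay the response curves. However, in cleared HEK293 lysate, a large fraction of Green Camuiβ is smaller than the full complex, unlike α. The consequences for signalling remain unclear, so she should begin with size.

2. She needs size-exclusion profiles of the β sensor and singly GFP-tagged β, with GFP-tagged α marking full complexes. A GFP blot of supernatant and pellet reveals cleavage or lost protein.

3. The α sensor assembles normally and is ready now. She should calibrate β once it and its reference run intact at full size.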